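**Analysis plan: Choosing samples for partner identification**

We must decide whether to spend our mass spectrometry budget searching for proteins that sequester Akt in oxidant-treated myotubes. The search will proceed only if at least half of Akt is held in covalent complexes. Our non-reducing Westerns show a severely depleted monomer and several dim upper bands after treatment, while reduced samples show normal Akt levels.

Taking monomer depletion as sequestration could trigger the search wrongly, since Akt might remain monomeric but unrecognized until reduced. This behavior has limited precedent, so we will check directly by diagonal electrophoresis.

Thiol-blocked lysate will first run unreduced. We will then treat the cut lane with DTT, titrated to maximal recovery, run it sideways into a second gel, and immunoblot. At monomer height, D denotes the diagonal spot and C the spots released from complexes. We will proceed if C/(C + D) clearly exceeds one half, treating borderline values as unresolved.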